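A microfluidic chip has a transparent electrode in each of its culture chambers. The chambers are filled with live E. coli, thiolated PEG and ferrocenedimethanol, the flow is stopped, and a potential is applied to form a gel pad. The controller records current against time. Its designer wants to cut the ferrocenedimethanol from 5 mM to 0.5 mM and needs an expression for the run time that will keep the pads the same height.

Predicting a run long enough to match the old charge would promise pads that may barely form. Charge counts mediator oxidations, whatever happens afterward.

For a one-electron mediator, the mean oxidant supply per area is J = Q/(FAt), where Q is charge, F is Faraday's constant, A is area and t is time. Suppose cells reduce mediator at a rate L per area. Then, qualitatively, for J above L:

crosslinks ∝ (J − L)At = (Q/F)(1 − L/J).

Diluting the mediator lowers J. As J approaches L, crosslinking vanishes while recycled mediator keeps adding charge. Expect trouble below about 2 mM, even with modest cell loading.

Therefore, start at 5 mM and +0.8 V. With cells present and a fixed settling delay, test 0.5–5 mM for 10–120 s. Plot the rinsed height of fluorescently labeled gel against Q for each concentration. Raise the concentration wherever height stays flat, and tune time only well above that range.

The loss term is inferred, and the threshold comes from one formulation, so calibrate on the chip itself.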